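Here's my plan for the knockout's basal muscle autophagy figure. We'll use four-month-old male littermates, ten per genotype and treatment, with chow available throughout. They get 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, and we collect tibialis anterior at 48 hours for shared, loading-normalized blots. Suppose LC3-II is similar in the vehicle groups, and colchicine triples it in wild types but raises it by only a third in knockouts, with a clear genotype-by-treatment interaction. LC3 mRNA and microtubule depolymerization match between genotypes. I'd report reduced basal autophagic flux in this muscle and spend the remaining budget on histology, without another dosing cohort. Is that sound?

Similar LC3-II levels under vehicle say little about flux, because formation and clearance can fall together. The informative quantity is accumulation once clearance is impeded, although laboratories report mixed results on whether colchicine produces it in fed mice. Here wild types gain two baseline units and knockouts about a third of one, with the interaction testing that difference directly.

A weaker drug effect in knockouts could mimic this result, for instance if they cleared colchicine faster. Matching microtubule depolymerization makes that unlikely, and matching LC3 mRNA argues against a smaller transcriptional supply. A ceiling on the blot is also implausible, since wild types reach a much higher signal on the same membranes. An existing clearance defect could blunt the response, but that would usually raise baseline LC3-II and would still mean reduced flux.

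The animals also respond to treatment over those 48 hours. Colchicine can reduce feeding, which could stimulate autophagy even with chow available. To explain the result, though, that response would need to differ substantially between littermates with matched drug action, and nothing given suggests this. Muscle injury with infiltrating cells could contribute LC3 too, but colchicine myopathy is mainly a concern with higher or longer exposure than this standard regimen.

With ten mice per group and those controls, the interpretation is very likely sound. Reporting reduced basal autophagic flux in the tibialis anterior of fed males is justified, and the remaining budget can go to histology without another dosing cohort.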